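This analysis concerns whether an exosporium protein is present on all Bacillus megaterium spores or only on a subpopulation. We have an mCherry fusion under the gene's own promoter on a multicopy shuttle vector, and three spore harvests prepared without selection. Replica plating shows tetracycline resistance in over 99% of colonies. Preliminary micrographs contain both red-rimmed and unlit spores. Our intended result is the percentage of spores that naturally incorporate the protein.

Move the fusion into the chromosome as a single copy, and base the percentage on that strain. Expression from a plasmid can itself produce many unlit spores despite almost complete resistance, so the present mixture is not evidence of a natural subpopulation.

We will insert the fusion at the amylase gene, preserving its promoter and ribosome binding site. From three independent harvests per strain, we will select 300 spores each in brightfield and judge fluorescence against the untagged parent. Each harvest will yield p = fluorescent spores / 300, with standard error sqrt(p(1 − p)/300). For the vector strain, we will compare the dark fraction with the drug-sensitive fraction of the same batch. Any excess is unexplained by marker loss, and we will not assign it a mechanism.

We anticipate weaker signal from the integrant but labeling above roughly 90%, although few proteins underpin this expectation. If the dark group largely disappears, we will attribute it to plasmid expression. If it persists, we will image sporulating cells to separate absent expression, failed assembly and later loss before claiming natural heterogeneity.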